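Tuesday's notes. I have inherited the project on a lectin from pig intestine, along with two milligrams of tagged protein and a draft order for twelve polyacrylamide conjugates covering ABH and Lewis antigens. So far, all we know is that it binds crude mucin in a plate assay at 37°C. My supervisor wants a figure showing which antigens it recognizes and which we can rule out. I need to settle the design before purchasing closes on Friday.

First I must change the order so that every glycan comes on human serum albumin as well as polyacrylamide. A real ligand can look blank on one carrier, so the draft panel cannot rule anything out. I'll add both glycan-free carriers and flag anything sold in just one form. The evidence for this effect is slim and doesn't make albumin generally better, which is why I need to see the two together.

I'll log each product's full structure, spacer and loading. Where there is a choice, I want the precursor chain included, since a clipped epitope may fail where a longer one works.

The pairs go into neighboring wells at about 10 µg/ml. I'll check coating with antibodies, remembering that my lectin might not reach what an antibody can. Then I'll titrate at 37°C and again at 4°C to catch weak interactions. Each curve gets its own carrier blank subtracted, and any ranking stays within one carrier.

Next I need natural presentation, so I'll request typed saliva from secretors and nonsecretors. It contains many glycans, so agreement will support an assignment without proving it.

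For hits, I'll preincubate the lectin with soluble conjugate, beginning around 400 µg/ml, and use a non-binder as the control. Alternatively, I could remove the key sugar enzymatically and verify that it has gone, bearing in mind that group A can protect the underlying H fucose from fucosidase.

In the figure, a repeatable, specific signal on either carrier counts, labeled with carrier and temperature. If the forms disagree, I'll plot both without averaging and write "presentation-dependent". Only glycans that fail in both forms at both temperatures, with controls working, earn "no detectable binding". Any blank that has no partner conjugate, or conflicts with the saliva, goes down as unresolved.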